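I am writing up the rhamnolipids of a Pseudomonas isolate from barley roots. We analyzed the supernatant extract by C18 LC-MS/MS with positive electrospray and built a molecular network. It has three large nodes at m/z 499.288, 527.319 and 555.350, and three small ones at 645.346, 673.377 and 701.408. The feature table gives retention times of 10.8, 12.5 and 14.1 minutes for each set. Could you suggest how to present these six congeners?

You may have only three. Each small node is one rhamnosyl residue (146.0579 Da) above a large node with the same retention time. Mono-rhamnolipids can apparently gain rhamnose in the ion source, and a network will connect the resulting ions just as it connects real metabolites.

1. Overlay the extracted ion chromatograms of each pair. Count two congeners only if there are two peaks, with the di-rhamnolipid normally coming first.
2. Where apex and shape coincide and the lighter ion dominates, provisionally assign the mono-rhamnolipid. Dismissing it as a fragment could remove the real product from your paper.
3. Verify the direction, since sugar loss also happens. Check that standards of both classes separate on your gradient, compare their retention with yours, and see whether a similar concentration of pure mono-rhamnolipid generates the heavier ion. The addition mechanism is only inferred, so this local test matters.
4. Assign chains from the accepted compounds' MS/MS spectra.

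If the checks agree, present three mono-rhamnolipids, putative wherever standards or NMR are lacking, and three probable source artifacts. Say that di-rhamnolipids were not detected, without claiming that the isolate cannot make them.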